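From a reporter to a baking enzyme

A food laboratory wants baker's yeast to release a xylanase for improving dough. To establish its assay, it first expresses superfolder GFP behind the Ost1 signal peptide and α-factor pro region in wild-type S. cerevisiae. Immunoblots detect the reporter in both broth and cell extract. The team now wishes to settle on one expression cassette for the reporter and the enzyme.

A band in the broth represents only protein that has entered the ER, left it and escaped the vacuole. Speeding one step need not strengthen that band, and the limiting step depends on cargo and host.

Superfolder GFP illustrates this. The pro region chiefly remedies its poor posttranslational entry, which the cotranslational Ost1 signal bypasses. Combining them accelerates ER export and serves well in Pichia pastoris. In wild-type baker's yeast, however, the combination increases Vps10-dependent loss and lowers yield. The reporter should therefore follow Ost1 directly, with signal cleavage preserved and no pro region, Kex2 site or spacer.

The xylanase requires its own decision. Rankings conflict among laboratories and may differ even between fluorescent proteins, so a shared cassette could handicap either product. Build the enzyme with Ost1 alone, the hybrid and the entire α-factor leader. Integrate each in single copy, express at the intended level and blot equivalent portions of broth and cells. Examine processing by size or mass spectrometry before choosing, because the most abundant product may be incompletely cleaved.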